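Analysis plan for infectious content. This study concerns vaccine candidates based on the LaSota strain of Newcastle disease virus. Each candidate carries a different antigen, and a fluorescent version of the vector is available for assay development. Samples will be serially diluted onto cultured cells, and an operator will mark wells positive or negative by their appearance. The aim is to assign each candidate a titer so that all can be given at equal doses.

Titers will be determined on adherent Vero cells in glutamine-supplemented, serum-free VP-SFM, with 1 µg/mL TPCK-trypsin in inocula and mocks. After 4 and 7 days at 37°C, a positive call will require rounded-cell aggregates or a disrupted monolayer not seen in mocks.

The fluorescent vector will not be used to qualify the cells. Visibility varies with construct and medium, so a line that suits the reporter can undercount a candidate and make equal nominal doses unequal. HEK293 may display only single rounded cells, while DF-1 may display no change.

Because support for this ranking is narrow and does not separate cell from medium effects, one stock of every candidate will be titrated in triplicate across cells and media. Selection will favor early, clear damage, the highest titer and healthy mocks.

We will report log10(TCID50/mL) = x + d(S − 0.5) − log10(V). The term x is the log10 reciprocal of the last wholly positive dilution, d is the log10 dilution step, S is the sum of positive proportions starting at that dilution, and V is the inoculum in mL.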